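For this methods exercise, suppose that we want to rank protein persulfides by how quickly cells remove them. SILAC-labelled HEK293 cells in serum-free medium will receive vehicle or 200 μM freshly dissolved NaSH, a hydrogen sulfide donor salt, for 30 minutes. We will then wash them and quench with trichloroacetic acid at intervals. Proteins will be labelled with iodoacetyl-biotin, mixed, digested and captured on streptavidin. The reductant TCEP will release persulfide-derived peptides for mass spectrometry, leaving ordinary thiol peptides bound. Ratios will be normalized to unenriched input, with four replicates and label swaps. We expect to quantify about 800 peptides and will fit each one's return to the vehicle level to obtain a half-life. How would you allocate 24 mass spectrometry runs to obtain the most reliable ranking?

Six time points with four replicates would fill 24 runs, but that leaves nothing for the inputs, and it assumes there is a decay to fit. I should first work out what will actually distinguish treated cells from vehicle cells.

Isotope effects are covered by the swaps, and protein abundance by the inputs. Serum withdrawal and washing are shared. TCEP could release peptides held on the beads through ordinary disulfides, but a constant background of that kind would shrink the apparent response without changing its decay rate.

The intended difference is extra persulfide, yet what we add is sulfide. I know from sulfur chemistry that it does not persulfidate reduced thiols directly. It needs an oxidized cysteine, or must itself be oxidized first. Much of the activity of NaSH solutions can come from polysulfide contaminants, which fresh preparation limits, and hydrogen sulfide also escapes from dishes. Mitochondrial oxidation could supply reactive sulfur, so induction may occur, but there is a substantial risk that most sites barely rise. Reports are mixed here, with sulfide salts clearly raising persulfidation in some cells and conditions and hardly at all in others.

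Would 800 quantified peptides reassure me? No, because basal persulfides can be detected without responding. If a ratio starts at 1.2 with an error of 0.15, its excess is below the noise after one half-life. The ranking would then mostly reflect noise and response size, however I spaced the samples. Where induction is strong, lingering reactive sulfur could keep modifying proteins after washing, so those fits would describe net recovery.

I am sure the starting amplitude decides whether this can work, and unsure that it will be adequate. I will therefore spend four runs first, on two label-swapped samples quenched immediately after washing, each with its enriched fraction and input. If few peptides reproducibly rise about twofold, I will keep the other twenty until the pulse has been redesigned.

If a useful set responds, those twenty go to two label-swapped courses at 0, 5, 15, 45 and 120 minutes, each mixture with its own input. That sacrifices replication for time coverage, so I will rank only the responders, in broad tiers of apparent half-life.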